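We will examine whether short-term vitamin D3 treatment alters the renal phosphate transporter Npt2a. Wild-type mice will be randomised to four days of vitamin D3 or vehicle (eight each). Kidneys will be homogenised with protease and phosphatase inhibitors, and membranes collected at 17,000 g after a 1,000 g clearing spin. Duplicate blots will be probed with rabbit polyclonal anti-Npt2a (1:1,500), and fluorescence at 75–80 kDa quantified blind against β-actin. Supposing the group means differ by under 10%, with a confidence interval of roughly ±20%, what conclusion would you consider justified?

I start with what a proximal tubule cell experiences over those four days. If the dose is effective, more calcium and phosphate arrive from the gut, PTH tends to fall and FGF23 tends to rise. The first hormonal change keeps Npt2a in the brush border and the second removes it, so little net change is physiologically believable. Vitamin D3 needs metabolic activation, though, and I would want serum vitamin D metabolites, calcium and phosphate before describing the transporter as unresponsive.

Could the cell lose that state before measurement? Npt2a can be internalised within minutes of a hormonal signal, but its lysosomal destruction takes longer, and prompt chilling stops both. Brief handling is unlikely to erase a four-day difference. The crude pellet will contain some internal membranes along with brush border, so redistribution could go unseen. However, retrieved Npt2a is largely degraded rather than stored, so sustained withdrawal should show up as less protein.

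I also wonder whether the polyclonal antibody sees Npt2c, which runs at a similar size. To shrink a real 40% change to under 10%, an unchanging contaminant would have to supply more than three quarters of the band. Npt2a is the dominant transporter in mouse kidney, and these antibodies are usually raised against terminal peptides that differ between the two. That much contamination is unlikely.

I would conclude that four days of vitamin D3 at this dose produced no detectable change in Npt2a abundance in kidney membranes. The interval argues against changes beyond roughly 20–30%, depending on the direction and the observed difference, while leaving smaller effects possible. I would report the estimate with its interval, without extending the conclusion to transport activity, phosphate excretion or longer treatment.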